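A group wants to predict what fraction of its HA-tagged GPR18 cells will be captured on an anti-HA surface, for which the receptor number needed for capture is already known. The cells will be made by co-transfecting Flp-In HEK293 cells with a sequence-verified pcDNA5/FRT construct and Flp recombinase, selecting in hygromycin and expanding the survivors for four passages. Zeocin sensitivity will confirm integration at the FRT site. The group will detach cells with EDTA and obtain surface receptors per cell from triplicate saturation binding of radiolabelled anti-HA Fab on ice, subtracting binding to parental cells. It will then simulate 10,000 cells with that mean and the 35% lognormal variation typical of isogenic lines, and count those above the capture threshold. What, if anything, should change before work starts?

The quantity wanted is the fraction of cells above a threshold, while Fab binding gives total receptors divided by total cells. The shape of the distribution therefore comes entirely from the borrowed 35%, which puts about 95% of cells between half and twice the median.

The mean itself looks sound. EDTA spares the tag, ice largely stops internalization, a monovalent Fab avoids ambiguous stoichiometry, and parental cells provide a fair background. Simulating 10,000 cells adds at most about half a percentage point of sampling error. Sequence verification and Zeocin sensitivity support the right construct at the right locus.

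They do not show that every cell expresses it. Hygromycin resistance and the receptor are driven by separate promoters, so a cell can quiet its CMV promoter and survive selection. Going from single integrants through four passages takes perhaps 25 doublings. Silencing at just 1% per doubling would leave about a fifth of the cells negative. If constant expression of this receptor also slows growth by a tenth, that share could approach two fifths. Those rates are guesses, but modest ones, and differences in trafficking could widen surface levels further.

An error of that size would dominate the prediction. With a mean at twice the threshold, the simulation predicts about 97% capture, whereas a population with 40% silent cells could not exceed 60%. With a mean below threshold, a bright minority could instead be captured far more often than predicted. Triplicate binding curves would look equally clean in each case, because the cells are averaged before anything is counted.

The group should replace the assumed lognormal with a measured distribution, using saturating anti-HA flow cytometry on live, unpermeabilized cells kept on ice, with parental cells defining background. It should scale the background-corrected arithmetic mean to the Fab result and count the cells above threshold, taking both measurements at the passage used for capture. I am confident that this afternoon of work is justified, although a mixed population is only a plausible risk until the cells are examined.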